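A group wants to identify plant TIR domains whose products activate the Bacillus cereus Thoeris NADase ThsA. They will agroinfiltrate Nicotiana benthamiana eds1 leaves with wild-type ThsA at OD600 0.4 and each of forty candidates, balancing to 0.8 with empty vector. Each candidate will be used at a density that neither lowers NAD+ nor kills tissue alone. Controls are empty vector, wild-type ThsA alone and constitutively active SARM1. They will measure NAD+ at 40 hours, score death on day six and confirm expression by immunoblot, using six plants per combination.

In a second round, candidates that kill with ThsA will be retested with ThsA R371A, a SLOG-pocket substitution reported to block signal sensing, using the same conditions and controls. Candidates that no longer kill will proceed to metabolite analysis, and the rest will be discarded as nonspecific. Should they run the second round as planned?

The second round makes survival of the leaf the ticket to metabolite analysis, so I need to know what else could decide whether that tissue lives. Toxicity from a candidate alone is already limited by the choice of density, and the eds1 background removes the usual plant TIR death pathway. Total bacterial density is constant. An unstable R371A protein could make every candidate look specific, but the immunoblots should expose that, while SARM1 shows that the leaves can die from NAD+ depletion.

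What about the candidates that still kill and are thrown away? That verdict assumes R371A is harmless by itself. Yet repeating the same controls means testing wild-type ThsA alone, and the mutant never appears without a candidate. A report that it blocks sensing does not establish its resting activity when overexpressed in a leaf for six days. The SLOG domain regulates the NADase through the enzyme's assembly state, so a pocket substitution could both prevent binding and loosen the inactive conformation.

If that happened, R371A would drain NAD+ and kill regardless of its partner. Every true activator would be labelled nonspecific, while empty vector, wild-type ThsA and SARM1 all behaved perfectly. The 40-hour NAD+ measurement would agree with the death scores, and a band on the blot would offer no warning. Uniform killing might eventually raise suspicion, but modest basal activity could be more deceptive, tipping over only those leaves in which a candidate adds a little NAD+ consumption of its own. The group would get a believable shortlist with good candidates missing.

I cannot say that R371A is autoactive, and it may well behave as intended. Still, nothing in this design tests it, and finding out takes six plants and about a week.

They should first infiltrate R371A alone at OD600 0.4, balanced to 0.8 with empty vector, beside their existing controls and with the same three readouts. Only if it is expressed, preserves NAD+ and leaves tissue alive should they use it to discard candidates.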